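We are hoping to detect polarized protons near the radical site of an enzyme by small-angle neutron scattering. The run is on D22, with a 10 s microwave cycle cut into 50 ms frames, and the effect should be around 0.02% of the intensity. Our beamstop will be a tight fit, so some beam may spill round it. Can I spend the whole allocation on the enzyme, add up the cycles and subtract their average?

No, keep time for a blank. This detector makes spilled beam oscillate by nearly 0.1%, and the oscillation probably spreads into low Q. Neither adding cycles nor subtracting their average removes it.

Minimize the spill, and never divide frames by an unchecked beam spot. Measure matched solvent with identical cycling, trigger, framing, geometry and beamstop, to comparable precision, checking that its spot oscillates likewise. On a common scale, remove each run's cycle average, then subtract the solvent's remainder from the enzyme's at each Q. This is workable, though not proven better than fitting the background, so make it your default.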